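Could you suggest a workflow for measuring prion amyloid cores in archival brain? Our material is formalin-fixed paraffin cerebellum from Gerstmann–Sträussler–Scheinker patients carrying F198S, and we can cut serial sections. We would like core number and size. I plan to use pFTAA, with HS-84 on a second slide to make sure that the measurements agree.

Agreement would mislead you, because both dyes leave the cores dark in this material and stain a ring around them. Build the workflow on thioflavin S, which makes those cores fluoresce.

Cut sets of three sections at 8 µm and give the central one thioflavin S. On one flanking section, verify that the objects contain prion protein (PrP), using 3F4 at 1:500 after 15 minutes in 88% formic acid at room temperature. Its mid-region epitope matters, since antibodies to either terminus miss cores.

On the remaining section, detect amyloid-β with NAB228 at 1:200. That protein encircles many cores and is the leading suspect for the ring your two dyes reveal. Thioflavin S binds it as well, so use this slide to help decide where each core ends.

Resist taking sizes from the PrP slide, where diffuse deposits enlarge each plaque's area around twentyfold. Count and size the verified cores on the thioflavin S slide, and put the rings in their own column.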